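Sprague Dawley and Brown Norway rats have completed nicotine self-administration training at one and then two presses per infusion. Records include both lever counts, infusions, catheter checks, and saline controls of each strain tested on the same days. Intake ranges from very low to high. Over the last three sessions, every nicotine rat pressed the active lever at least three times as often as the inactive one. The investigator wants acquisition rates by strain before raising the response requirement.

Start with what generates an infusion. Activity and cues produce some even without drug, so evidence of reinforcement requires intake above that background. For n same-strain saline controls, its upper 95% confidence limit is mean + t × SD/√n, with n − 1 degrees of freedom. Drug can also raise general activity, which motivates a second requirement of two active presses per inactive press.

These tests can disagree. At low cost, a rat may obtain ample nicotine by pressing everywhere and become selective only when cost increases. Where such rats exist, they need to be carried into escalation and credited if they discriminate, or a strain difference may be exaggerated.

Here every rat already exceeds 2:1, so nobody can fail on discrimination alone. Classification reduces to intake, and the ordinary decision at the end of training is correct.

Exclude catheter failures, score both requirements over rolling three-session windows, and advance the rats that pass. Count the rest as non-acquirers and report each strain's proportion at both training ratios.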